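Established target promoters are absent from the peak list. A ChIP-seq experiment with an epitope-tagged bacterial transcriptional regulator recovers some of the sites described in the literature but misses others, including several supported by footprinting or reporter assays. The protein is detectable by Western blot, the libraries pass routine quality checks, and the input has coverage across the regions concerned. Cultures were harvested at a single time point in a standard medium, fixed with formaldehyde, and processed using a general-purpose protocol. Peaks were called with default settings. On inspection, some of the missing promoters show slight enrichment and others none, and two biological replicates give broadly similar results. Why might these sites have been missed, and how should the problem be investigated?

Most likely the regulator was only partly active under your growth conditions, so it occupied only its strongest sites. Footprinting shows that binding is possible, and reporter effects can be indirect or condition-specific.

I would consider these causes in order:

1. The activating signal or a partner was missing, or another protein occupied the sites. Match the published strain, medium and stimulus, and sample two or three time points.
2. The tag or expression level limits binding, which a Western cannot exclude. Check target transcripts against the untagged parent and deletion, and move the tag or restore native expression if function is reduced.
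3. Crosslinking was inefficient or masked the epitope. Compare 1% formaldehyde for 10, 20 and 30 minutes, shearing to about 200 to 400 bp.
4. Peak calling discarded weak sites, although this cannot explain flat ones. In MACS, set the correct genome size and retain duplicates, since default filtering flattens peaks in deeply sequenced small genomes.

Recall the peaks first, because that costs nothing. Then run ChIP-qPCR on two recovered, two weak and two absent promoters plus a negative region, comparing standard and activating conditions with an untagged control. Recovery on activation points to physiology, whereas normal target regulation with poor enrichment points to capture. In that case, try an antibody against the native protein before resequencing.

If it is a response regulator and sites stay missing, your strain may phosphorylate it more or less than the published strain, and either can hide sites. This varies between regulators, so check both strains by Phos-tag gel and ChIP-qPCR.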